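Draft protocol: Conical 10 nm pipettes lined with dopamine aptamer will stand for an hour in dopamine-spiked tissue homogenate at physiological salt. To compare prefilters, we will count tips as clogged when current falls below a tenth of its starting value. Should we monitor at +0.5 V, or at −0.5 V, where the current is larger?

Comments: You would be reading an asymmetric device in one direction only. That matters when a stimulus has two effects that can offset each other. Here, binding concentrates the coating's charge and probably slows ions within it, leaving the larger current almost unchanged. A dopamine measurement would therefore need the smaller one.

Your threshold, however, is a 90% loss. Binding shifts current by around 10%, so whether it shows or cancels, it cannot make an open tip look clogged. Use the larger current as usual.

1. Record each starting current at −0.5 V.
2. Monitor at that voltage for the hour.
3. Count the tips crossing your threshold for each prefilter.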